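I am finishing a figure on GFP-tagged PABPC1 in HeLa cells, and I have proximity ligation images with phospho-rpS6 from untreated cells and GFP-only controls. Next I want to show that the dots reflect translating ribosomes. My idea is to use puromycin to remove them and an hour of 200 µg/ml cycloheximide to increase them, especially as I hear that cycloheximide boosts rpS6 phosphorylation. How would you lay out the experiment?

Keep both arms, but expect both to lose dots if the association needs active translation. That much cycloheximide for that long can leave ribosomes on mRNA without their partners, and extra phospho-rpS6 cannot replace a partner that has gone. It can also raise phospho-eIF2α, an indicator of halted initiation.

For preservation, add an arm given 100 µg/ml for 15 minutes at 37 °C and fixed without delay, plus a fresh vehicle arm. Those two should look alike.

Score every condition from dots per cell as (drug − GFP-only)/(vehicle − GFP-only). From duplicate dishes, blot eIF2α and rpS6, each in phosphorylated and total form, along with your fusion protein, so you can spot stress or altered epitope levels. Call the short treatment preserving only if it scores near one with no rise in eIF2α phosphorylation. If it misses, scale it back or rely on vehicle. Finally, use sucrose gradients to see whether PABPC1 accompanies polysomes after the short treatment and shifts away after puromycin.

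My prediction rests on one protein's behavior, so let these controls decide for yours.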